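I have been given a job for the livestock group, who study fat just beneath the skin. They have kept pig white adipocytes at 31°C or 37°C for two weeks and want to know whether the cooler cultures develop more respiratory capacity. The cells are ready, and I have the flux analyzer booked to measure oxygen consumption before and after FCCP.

Most people would run everything at 37°C. In cool-adapted mouse adipocytes, though, that can conceal a higher FCCP maximum, while basal respiration stays around 2.5 times control at either temperature. Matching maxima would therefore establish neither unchanged capacity nor lost reserve.

Pig cells may differ, so I'll test for this by measuring both cultures at 31°C and both at 37°C. After subtracting the rotenone/antimycin background and normalizing to DNA, I'll compare maxima within each temperature. An advantage at 31°C that shrinks at 37°C, supported by an interaction test, would indicate masking.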